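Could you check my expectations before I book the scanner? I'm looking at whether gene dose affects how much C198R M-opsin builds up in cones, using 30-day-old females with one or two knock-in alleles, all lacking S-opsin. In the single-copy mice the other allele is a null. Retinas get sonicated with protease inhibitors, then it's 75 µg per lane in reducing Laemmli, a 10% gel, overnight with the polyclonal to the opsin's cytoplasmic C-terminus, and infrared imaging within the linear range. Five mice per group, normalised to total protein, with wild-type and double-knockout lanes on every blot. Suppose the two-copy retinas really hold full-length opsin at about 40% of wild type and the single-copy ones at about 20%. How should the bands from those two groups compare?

The two-copy band should be about twice as intense as the single-copy band after normalisation, at roughly 40% and 20% of wild type. Both should run near the wild-type monomer, around 35 to 40 kDa, with no matching band in the double knockout.

Could C198R hide the protein from your antibody? That is very unlikely. Residue 198 is on the extracellular side, far from the C-terminal epitopes, and SDS and reducing agent largely erase folding differences. Both groups also make the same mutant protein, so any change in recognition would cancel in their ratio. With linear imaging and five mice per group, a twofold difference should be measurable, so book the scanner.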